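Read hastily, a missing band in a proximity-labelling experiment means that a protein lies far from the marking enzyme. But some close neighbours take up the biotin mark badly, possibly for lack of exposed lysines.

Similarly, a weak diffraction line from motor-coated microtubules suggests that few motors are attached. Yet a full coat gives a weak line if the motors sway. Each method measures its target multiplied by a second property, which can be nearly zero.

**Exercise**

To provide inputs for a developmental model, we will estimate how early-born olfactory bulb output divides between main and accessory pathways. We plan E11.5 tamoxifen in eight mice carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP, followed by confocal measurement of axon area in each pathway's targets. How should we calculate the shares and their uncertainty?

**Solution**

Measured area is likewise a product, of tagged axons and their visibility. Visibility varies among cell types, as biotin uptake and rigidity do among proteins. This reporter happens to show accessory neurons brightly and main bulb mitral cells hardly at all, so the accessory share would approach 100%, with deceptively tight error bars.

No correction factor exists, so settle detection before calculating. Check mitral axon visibility after E12.5 tamoxifen, their peak for tagging, and duplicate the E11.5 cohort using ROSA26-TRE-mGFP. Calculate shares per mouse, with separate intervals for each reporter. Where only GFP reveals a projection traceable to labelled bulb neurons, treat the tdTomato blank as a likely detection failure and keep it out of the model.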